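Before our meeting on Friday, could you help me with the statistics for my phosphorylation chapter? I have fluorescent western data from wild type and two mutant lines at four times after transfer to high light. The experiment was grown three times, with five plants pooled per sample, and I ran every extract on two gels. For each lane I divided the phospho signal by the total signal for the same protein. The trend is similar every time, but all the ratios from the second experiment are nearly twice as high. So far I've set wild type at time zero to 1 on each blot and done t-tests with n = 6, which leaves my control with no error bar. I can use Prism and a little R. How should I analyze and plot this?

Analyze log ratios with experiment as a block and n = 3, since duplicate gels are technical replicates. Go back to the unscaled phospho/total ratios, take log2, and average the two gels per extract. The twofold shift then becomes a constant that the block absorbs.

In R, fit lm(logratio ~ experiment + genotype*time), with all three as factors. The interaction tests whether the mutants respond differently. Use emmeans for Dunnett comparisons against wild type at each time. This assumes each blot carried all twelve samples; otherwise, keep the lanes separate and use a mixed model with blot and extract as random effects.

Plot time courses showing all three points and their mean. For display, subtract each experiment's overall mean, then the average wild-type time-zero value, so your control keeps its scatter.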